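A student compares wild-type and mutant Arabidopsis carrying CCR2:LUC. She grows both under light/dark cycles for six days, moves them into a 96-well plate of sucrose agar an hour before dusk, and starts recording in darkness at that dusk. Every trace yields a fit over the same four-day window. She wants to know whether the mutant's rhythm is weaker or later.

1. What is the usual analysis, and when does it mislead?

One compares mean phase and fitted relative amplitude error (RAE). This misleads when extra light/dark cycles in wells damp and delay rhythms, or when failed fits vanish from the average.

2. Does either problem apply here?

Neither does. Recording began on the evening of transfer, and every seedling was fitted.

3. How should she proceed?

She should compare the genotypes' ordinary means, with confidence intervals. Higher RAE indicates a weaker rhythm, and a later second circadian peak indicates a later phase.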